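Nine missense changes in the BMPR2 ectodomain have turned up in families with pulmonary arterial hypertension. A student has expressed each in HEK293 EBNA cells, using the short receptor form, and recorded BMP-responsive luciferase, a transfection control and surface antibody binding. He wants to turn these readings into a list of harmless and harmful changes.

Below saturation, corrected signal is roughly background plus the amount of properly folded surface receptor times its activity. Thus A = (variant − empty vector)/(wild type − empty vector) approximates relative folded yield times relative activity.

Yield depends partly on the cell. If a production line folds a marginal variant unusually well, both A and staining look normal despite a defect elsewhere. It follows that A near one there cannot establish harmlessness.

Remeasure A identically in endothelial cells and an unrelated non-production line, requiring benign-range values in both. The folding explanation is untested, so probe disagreements by comparing glycan maturation between hosts.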